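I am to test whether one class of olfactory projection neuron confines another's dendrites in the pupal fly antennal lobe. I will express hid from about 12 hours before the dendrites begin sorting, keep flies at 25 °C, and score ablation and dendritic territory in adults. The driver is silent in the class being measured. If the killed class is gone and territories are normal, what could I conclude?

Accidental killing of the measured cells is the obvious worry, but the driver is silent there.

What bothers me is that one observation stands in for another that I won't make. When an intervention is presumed complete, its escapers can keep doing the job and make the target seem dispensable. With mixed plasmids, for instance, many cells showing one marker don't express all the others, for unknown reasons, and counting them as complete understates output.

My proxy is the adult brain. Doomed neurons might hold the boundary throughout sorting and vanish afterwards, and I would wrongly rule them out.

Among pupal T4 visual neurons, hid can leave half the membrane signal over 50 hours after onset despite 95% adult loss. That is only a suspicion for the antennal lobe, so I'll coexpress membrane GFP and measure it against neuropil stain and age-matched controls at the start, middle and end of sorting. I'll include a driver starting at least 36 hours ahead, choose by pupal loss and intact anatomy, and claim independence only for the period when the cells were largely gone.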